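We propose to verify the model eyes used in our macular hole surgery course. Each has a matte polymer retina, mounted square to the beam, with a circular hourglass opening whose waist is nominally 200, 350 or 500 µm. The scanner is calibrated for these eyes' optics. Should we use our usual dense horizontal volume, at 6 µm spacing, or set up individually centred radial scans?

Review: Artificial optics could distort the scale, but your calibration already allows for them. The plan also recalls a familiar difficulty, in which cuts made in one direction miss an opening's longest span. In patients, holes are often oval and tilted, so horizontal scans understate the waist of the widest meridian and can lower the size group.

That requires some meridians to be wider than others. Your openings are circular, so every section through the centre gives the same gap, and one of your lines will pass within 3 µm of it.

Keep the horizontal volume. Take the slice where the opening is widest, measure its narrowest gap, and compare that directly with the nominal size.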